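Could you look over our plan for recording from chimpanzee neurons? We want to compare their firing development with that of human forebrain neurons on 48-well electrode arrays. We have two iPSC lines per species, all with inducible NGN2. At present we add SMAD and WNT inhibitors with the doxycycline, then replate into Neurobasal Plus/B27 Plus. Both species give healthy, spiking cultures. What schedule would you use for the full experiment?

Change the first week on the arrays above all. Young NGN2 neurons remain open to regional signals, and going straight into Plus steers them posterior while leaving them able to spike. You could mistake a regional difference for a species difference.

Pattern before induction too, because your concurrent inhibitors add little forebrain character. Give six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, using E6 for one day and then N2B27. Wash and induce for two days with 2 µg/mL doxycycline.

Replate in ordinary Neurobasal with vitamin A-free B27, maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Refresh 70% two days later. On day five, give 1 µg/mL mitomycin C for an hour, then replace everything with retinoid-free medium containing 100 nM RO4929097. Introduce Plus on day seven, and change half every four to five days.

This schedule rests on a few human lines, so verify it in both species. Give sister wells immediate, delayed or no Plus, and look for high FOXG1 and TBR1 with low HOXA1 at two weeks.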